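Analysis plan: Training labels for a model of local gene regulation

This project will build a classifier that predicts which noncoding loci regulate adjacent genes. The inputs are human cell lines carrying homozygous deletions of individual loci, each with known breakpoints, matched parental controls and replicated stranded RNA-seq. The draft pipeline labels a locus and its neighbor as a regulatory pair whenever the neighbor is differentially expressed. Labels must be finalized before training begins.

Each positive pair will first undergo a review of its read coverage. Deleting a transcript's termination site while retaining its promoter can send new RNA into a neighbor. Labels based on counts alone could therefore teach the model to recognize accidents of editing.

For each deletion, we will plot unique alignments on both strands through both flanking genes, comparing edited and parental cells at a scale that resolves intergenic transcription. Parental reads will define starts and ends, including those of unannotated antisense RNAs. Divergent pairs receive the same review. A pair is flagged when a transcript loses its end and stays above background all the way to the neighbor in edited cells, on either strand.

Flags will be checked by testing stranded counts in retained windows before and after the deletion, followed by de novo assembly and strand-specific RT-PCR.

Pairs with readthrough will be labeled unresolved and withheld from both training classes, because an extension does not disprove regulation. Pairs with inadequate coverage will also be withheld. The rest keep their labels, with no mechanism implied. Since the prevalence of this artifact is unknown, we will record how many pairs are flagged.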